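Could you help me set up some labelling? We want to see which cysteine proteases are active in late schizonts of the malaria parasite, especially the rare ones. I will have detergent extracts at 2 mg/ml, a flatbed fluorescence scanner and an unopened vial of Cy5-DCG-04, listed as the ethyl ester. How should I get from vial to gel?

Start by asking whether the chemical in the vial is the one you want reacting. Many compounds are sold with a charged group capped so that they can enter cells, which then take the cap off. With broken cells, the cap brings no benefit and may stay on.

Your probe's ester is such a cap, and the carboxylate beneath it probably helps the probe sit correctly in a protease. Added straight to an extract with few targets, the ester can label mainly unrelated proteins. You would see an impressive ladder and could miss the rare enzymes within it.

Converting it to the free acid yourself can give cleaner labelling. Dissolve it at 1 mM in DMSO. Just before use, combine 1 µl with 8 µl of water and 1 µl of 100 mM NaOH, and leave it for an hour in the dark. Add this at 1:100 to extract in 50 mM acetate, pH 5.5, with 2 mM DTT. After another hour, heat in reducing sample buffer and run the gel, accepting only bands that pretreatment with 10 µM E-64 removes.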